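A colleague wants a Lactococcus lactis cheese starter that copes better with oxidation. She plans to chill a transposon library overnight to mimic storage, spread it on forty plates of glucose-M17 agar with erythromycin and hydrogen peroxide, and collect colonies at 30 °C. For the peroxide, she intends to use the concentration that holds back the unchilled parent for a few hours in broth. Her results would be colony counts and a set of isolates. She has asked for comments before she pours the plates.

The plan needs one important change, which is to set the peroxide dose on the selection agar itself. A dose that cells outgrow in broth can leave plates empty. With diamide, a heat-shocked Bacillus subtilis DB430 ΔlipA library forms no colonies on kanamycin agar within 40 hours at a fifth of the dose that merely delays its unshocked parent in broth. A broth culture probably uses up the oxidant, although pretreatment, antibiotic or inoculum could explain the gap instead. The ratio for Lactococcus and peroxide is unknown, so she needs her own pilot.

First, she should pour fresh glucose-M17 erythromycin plates at the broth dose and at a half, a quarter, an eighth, a sixteenth and a thirty-second of it, along with a peroxide-free control.

Second, she should chill the real library exactly as planned and spread the same volume and density that the screen will use. Plating the unchilled parent would calibrate a different experiment.

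Third, she should read the plates at 16, 24 and 40 hours, looking for sparse, discrete colonies without late satellites. If everything overgrows, she should go higher, and if only the control grows, lower. If neighboring plates jump from overgrown to empty, she should test doses between them. An empty control means that viability needs fixing first.

Fourth, she can pour the forty plates at the chosen dose and count the library on ordinary erythromycin agar. The number of cells screened is resistant colony-forming units per mL × mL per plate × number of plates.

Finally, she should retest every pick beside the parent in broth, where her original dose still applies with the same medium, vessel and inoculum. Hits should be rebuilt as clean deletions to exclude secondary mutations, then tested under the exposure the starter will face.

My recommendation is to pour the seven pilot plates now and hold the forty until those have been read.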